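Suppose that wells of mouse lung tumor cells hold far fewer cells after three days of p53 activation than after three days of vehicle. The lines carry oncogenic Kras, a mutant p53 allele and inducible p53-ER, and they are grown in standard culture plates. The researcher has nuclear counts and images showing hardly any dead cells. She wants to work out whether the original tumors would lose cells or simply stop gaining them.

Live cell number changes roughly as N(t) = N(0) × exp[(b − d)t], where b is the division rate and d is the death rate. Counts reveal only the difference, so each process needs its own readout.

Both rates also depend on the cells' surroundings. In Kras-driven lung lines, p53 can lower b on plastic without detectably raising d, whereas in Matrigel and in tumors it can do both. Better imaging cannot recover death that never occurred. It follows that killing should be measured in 3D, with matched monolayers for reference.

First, the cells need a matrix. Embed about 5,000 per chambered coverslip well in cold 3:2 Matrigel and medium, sparse enough for separate colonies. Solidify at 37°C, cover with medium, and wait about 48 hours.

Second, the effect must be attributable to p53. Give 100 nM 4-hydroxytamoxifen or vehicle, replaced daily, to several independent lines and to fusion-negative cells in each format.

Third, dead cells must stay countable, which rules out extracting them. At 72 hours, label whole gels with calcein AM and ethidium homodimer, and find dead / (live + dead) across several depths.

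Fourth, the death must be identified. Fix sister gels in 2% paraformaldehyde followed by 1% glutaraldehyde, one hour each. Quench, check background, permeabilize, block, and stain overnight for cleaved caspase-3, beginning at 1:200. Infer apoptosis if both death readouts exceed same-format vehicle, including outside large colony centers, which can die unprompted.

Fifth, division is read from a BrdU pulse in other wells. Before cytometry, dissolve those gels in cell recovery solution at 4°C for 45 minutes and trypsinize.

This argument supplies neither a mechanism nor an effect size. Reports from different labs conflict, and some cells die readily on plastic. Check your own system by displaying the two formats together and, where possible, staining tumors with TUNEL and for Ki67.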